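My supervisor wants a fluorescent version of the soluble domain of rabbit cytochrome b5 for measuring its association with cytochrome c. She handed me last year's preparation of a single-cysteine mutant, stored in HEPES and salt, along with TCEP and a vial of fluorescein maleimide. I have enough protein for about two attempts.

That old stock could be disulfide dimer, which TCEP may leave intact. This is known for full-length b5, so I must test my fragment. I will try 10 mM DTT for 30 minutes at room temperature and proceed only when a nonreducing gel shows monomer. Then I will desalt thoroughly and immediately give it fivefold dye for two hours at room temperature, pH 7.4. Longer reactions can label lysines and still yield a binding signal, so I will confirm the attachment site by tryptic mapping with tandem MS.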